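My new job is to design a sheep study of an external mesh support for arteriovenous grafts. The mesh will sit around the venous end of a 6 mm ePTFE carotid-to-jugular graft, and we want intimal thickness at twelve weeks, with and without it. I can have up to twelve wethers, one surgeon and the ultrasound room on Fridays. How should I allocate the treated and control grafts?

A neck offers two sites, which invites a control within each animal. But these sites share a duty, and each is the fallback for the other. If I induce an obstructive lesion in both, I am relying on whatever minor routes remain to keep an organ drained.

And I do expect obstruction: the control is meant to develop intimal thickening, and the mesh may do nothing. In goats, grafting both sides can narrow both jugulars in about four weeks, with brain edema and loss of the animal. In my study that would remove the sheep with the thickest lesions, so the twelve-week values would be too low. I can't assume that it will happen, since labs have had differing results and sheep may drain differently. I'll have to watch for it myself.

So I'll put one graft in each wether and keep the opposite jugular intact. Six get mesh and six don't, randomized, with three left and three right in each group. If that is too few for the difference we care about, I'll call it a feasibility study. Every Friday we'll image the graft and both veins, to see whether the spared side really stays open. I'll agree on neurological endpoints with our veterinarian beforehand, and any bilateral narrowing will go to her that day as a risk to the brain, however good the graft flow.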